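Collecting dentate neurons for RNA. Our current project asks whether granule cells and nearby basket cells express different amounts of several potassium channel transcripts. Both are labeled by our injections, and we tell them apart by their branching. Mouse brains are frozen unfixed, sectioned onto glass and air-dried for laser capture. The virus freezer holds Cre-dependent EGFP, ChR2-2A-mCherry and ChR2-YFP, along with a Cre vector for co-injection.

Only one of these three reporters has its fluorophore attached to a multipass membrane protein.

1. Inject ChR2-YFP, because it keeps dendrites visible through drying and dehydration. EGFP and the mCherry released by 2A are soluble and apparently wash out of thawed cells.
2. Dilute the Cre vector until about one cell in ten is labeled, since crowded arbors merge.
3. Run a practice brain unfixed. Fixation makes unsuitable reporters look good, and the evidence for retention is only qualitative.
4. Dry 10–12 µm sections for five minutes. Just before capture, remove water with 30 seconds each of 75%, 95% and 100% ethanol, followed by a minute of xylene.
5. Classify at 40× and capture promptly to beat bleaching. Lyse within an hour to protect RNA, pooling 100–300 somata per type.
6. Amplify and check identity markers, because overlapping somata contaminate pools.

For projects needing only cell bodies, try your existing EGFP or tdTomato first. Embed fresh, barely warm sections onto precooled slides, and keep them frozen until quick dehydration, which may spare you a reporter change.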